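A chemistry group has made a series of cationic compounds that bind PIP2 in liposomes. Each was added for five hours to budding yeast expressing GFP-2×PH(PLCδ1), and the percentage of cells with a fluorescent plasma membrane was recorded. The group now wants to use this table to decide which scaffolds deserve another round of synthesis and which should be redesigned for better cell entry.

At normal PIP2 levels, this reporter can remain on the membrane through hours of exposure to an active binder, probably because it holds the lipid more tightly than the compound does. Decisions based on the table could therefore discard useful scaffolds or address an uptake problem that does not exist.

Retest the apparent failures after lowering PIP2 partway. Grow reporter cells in raffinose and induce myristoylated PI3K p110α, which converts PIP2 to PIP3, with 2% galactose for five hours, with and without compound. Treat a kinase-dead strain identically. Adjust induction until the active enzyme alone gives intermediate labeling. The CAAX-anchored form depletes too much to be useful.

Count over 100 cells per group in at least three experiments, and subtract treated from untreated percentages. Favor scaffolds that cause a larger drop with active enzyme and also preferentially inhibit growth of cells expressing soluble p110α, which is harmless alone.

This approach rests on neomycin, so include it as a reference in kanMX-free strains. Measure total PIP2 before calling any scaffold a sequestering agent.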